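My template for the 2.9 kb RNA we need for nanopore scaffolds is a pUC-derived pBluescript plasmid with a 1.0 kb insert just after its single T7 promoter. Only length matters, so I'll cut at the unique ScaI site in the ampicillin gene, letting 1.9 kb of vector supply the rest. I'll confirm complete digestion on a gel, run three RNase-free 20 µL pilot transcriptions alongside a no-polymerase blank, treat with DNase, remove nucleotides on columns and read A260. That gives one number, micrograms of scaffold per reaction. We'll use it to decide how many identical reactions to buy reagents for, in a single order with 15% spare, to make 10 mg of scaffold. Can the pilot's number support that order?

Let's see what that number would contain. Uncut plasmid would give overlong RNA, but your digest gel covers that. DNase and the columns should remove template and nucleotides, and the blank will reveal carryover. You're multiplying identical reactions, so there's no change of scale to worry about. A260 should therefore give a fair measure of the RNA retained by the column.

But you need 2.9 kb RNA, so does the polymerase reliably reach the cut? After your insert, the 1.9 kb route to ScaI takes it through the pUC origin before it enters the ampicillin gene from the far end. That stretch isn't neutral filler. The origin encodes the small regulator RNA I, which ends in an intrinsic terminator, a hairpin followed by a run of U residues. RNA I runs opposite to the ampicillin gene, as your transcript does, so the polymerase should meet that terminator in its working orientation. T7 polymerase can stop at such structures, although I can't say how often it will here.

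Stopping there would give an RNA of roughly 2.2 kb. It would survive DNase, bind the column and absorb at 260 nm, while being absent from the blank. All three pilots could agree closely and still count it as scaffold, and your only gel looks at the DNA.

Could the spare absorb that? If a fifth of the polymerases stopped there, about 16% of the RNA mass would be short. Ordering 15% extra covers a shortfall of only 13%, so even modest termination could exhaust it, before any losses from removing the short product.

So A260 alone can't support the order. Run the pilot RNA on a denaturing gel with a ladder, quantify the fraction of the mass at 2.9 kb, and multiply the A260 yield by that fraction. If shorter products need removing, put the pilot through that purification too, and base the order on the full-length micrograms you recover.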